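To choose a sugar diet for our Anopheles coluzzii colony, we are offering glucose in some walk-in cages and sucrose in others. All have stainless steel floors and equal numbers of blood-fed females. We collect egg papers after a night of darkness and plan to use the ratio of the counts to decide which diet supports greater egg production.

Each count is eggs laid, E, multiplied by the share landing on the paper, p. The measured ratio is therefore (E₁/E₂) × (p₁/p₂), which reflects production only when the shares match.

In darkness, closely related Anopheles gambiae often lay on reflective floors, so p may be low and uneven. To push both shares towards one, place each paper near the resting site and keep it dimly spotlit until morning.

Validate this for your species first: sample the floor with and without lighting, scale up, and calculate p = paper eggs/(paper eggs + floor eggs).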